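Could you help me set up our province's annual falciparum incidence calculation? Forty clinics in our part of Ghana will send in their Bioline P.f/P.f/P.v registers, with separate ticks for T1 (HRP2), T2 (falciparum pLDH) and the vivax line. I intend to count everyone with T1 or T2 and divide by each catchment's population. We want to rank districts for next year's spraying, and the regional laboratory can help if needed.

First, separate the entries with only T2 ticked and label them "malaria positive, species unresolved". On this test, that pattern comes from some malariae and ovale infections as well as from falciparum, so counting them all could distort your ranking.

Next, resolve them by expert microscopy or four-species PCR wherever slides or blood exist, and have clinics collect samples from now on. They should keep treating these patients promptly for possible falciparum, and consider relapse prevention when ovale is found.

Because results vary among laboratories, ask yours to examine your lots. It needs around ten PCR-confirmed pure malariae or ovale infections, picked irrespective of cassette result, plus falciparum and uninfected controls that read properly. One lone T2 from malariae or ovale means continuing individual confirmation. If none appears, still require PCR evidence of falciparum in a series of your T2-only patients before counting the pattern.

Setting entries aside is not a validated correction, and it undercounts falciparum where hrp2/3 deletions are common unless you follow them up. Add confirmed cases back, and publish each district's incidence with its unresolved count beside it.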